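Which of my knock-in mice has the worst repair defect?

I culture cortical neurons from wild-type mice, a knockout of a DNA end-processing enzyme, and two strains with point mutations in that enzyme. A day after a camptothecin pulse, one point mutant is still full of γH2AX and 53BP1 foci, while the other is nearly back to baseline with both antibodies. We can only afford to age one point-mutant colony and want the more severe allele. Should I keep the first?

Best answer: A focus appears when a neuron modifies the chromatin around a break and recruits proteins to it. It fades when that signaling stops, whether or not the ends were joined. Your antibodies report one pathway, so both can go dark in a strain whose DNA is still broken. The second mutant could be the worse one.

Before dropping a colony, run neutral comets on all four genotypes. Pilot a dose giving clear, unsaturated tails, then sample untreated cells, washout and 24 hours, with vehicle controls and parallel foci at that dose. Score apoptotic-looking comets separately. In at least three independent preparations, calculate E(t) as treated minus vehicle mean tail moment. Rank by E(24), report E(24)/E(0), and leave indistinguishable strains tied. The knockout matters because an inactive enzyme may obstruct backup repair and do more harm than a missing one.

If tails persist without foci, check for fragments by premature chromosome condensation. Evidence for reversed rankings is limited to one cell background, so let this comparison decide for your neurons.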